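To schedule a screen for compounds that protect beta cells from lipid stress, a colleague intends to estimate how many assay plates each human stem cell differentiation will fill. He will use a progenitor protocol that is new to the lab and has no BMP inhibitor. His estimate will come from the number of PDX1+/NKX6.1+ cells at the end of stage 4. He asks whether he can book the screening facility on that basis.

Converting progenitor counts into plates is customary, but it can badly overestimate supply. In at least one protocol without BMP inhibition, abundant double-positive cells express intestinal CDX2 and produce very few beta-like cells. He should measure what fraction of PDX1+/NKX6.1+ cells express CDX2 and take a sister well through endocrine induction. High co-expression with poor induction calls for 50 ng/mL Noggin throughout stages 2–4, run beside the original. Lower CDX2 alone will not assure supply, so he should book from the better measured C-peptide+/NKX6.1+ yield, divided by the cells needed per plate.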